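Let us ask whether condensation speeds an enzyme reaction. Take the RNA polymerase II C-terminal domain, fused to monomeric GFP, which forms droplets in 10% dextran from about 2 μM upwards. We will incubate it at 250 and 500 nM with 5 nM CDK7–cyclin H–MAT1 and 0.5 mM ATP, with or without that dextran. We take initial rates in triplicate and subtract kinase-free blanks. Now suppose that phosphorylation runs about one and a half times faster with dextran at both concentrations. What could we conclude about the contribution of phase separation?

We must first ask whether these reactions contain droplets. At 250 and 500 nM, we are roughly eightfold and fourfold below the threshold, and 5 nM kinase is unlikely to close that gap. Dextran, however, can act without droplets, because crowding can favour enzyme–substrate binding or alter kinase conformation. Such effects could readily give a 1.5-fold gain, and kinase-free blanks would not remove them. To test condensation, we would hold dextran constant, cross the threshold, and compare the whole mixture with its droplet-free supernatant, adding equal kinase to each. For now, we can conclude that dextran modestly speeds phosphorylation of soluble substrate, but nothing about the contribution of phase separation.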